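Anyone silencing bacterial genes with CRISPR interference might assume that guides pairing with the template strand do nothing. Actually, they repress a little. For ribosomal genes, where dosage matters greatly, that little can improve survival under antibiotics, so using these guides as controls shifts the baseline.

Now take the clot-dissolving enzyme tPA, enclosed in freeze-dried echogenic liposomes, which are tiny lipid bubbles. It is supposed to be silent until detergent frees it. Although shielded from proteins, it still cuts small peptides, and so gets counted as lying outside. The mechanisms differ, but each time a partial obstacle is mistaken for a complete one.

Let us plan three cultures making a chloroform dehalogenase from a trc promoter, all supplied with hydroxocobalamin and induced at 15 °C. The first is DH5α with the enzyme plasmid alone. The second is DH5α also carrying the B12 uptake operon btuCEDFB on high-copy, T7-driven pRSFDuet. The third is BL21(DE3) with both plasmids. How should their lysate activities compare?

If you expect the first two to tie, you have assigned a zero without measuring it. Things we call off often run slowly, and a system short of their product responds strongly. DH5α has no T7 polymerase, so the helper looks as idle as the wrong-strand guide or the enclosed tPA. Yet many plasmid copies may yield some transporter, and an enzyme short of cobalamin would be sensitive to it, as a cell is to ribosome dosage. You would underrate the second culture.

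Expect that culture to lead, with about twice the activity and cobalt loading of the first. It can also beat BL21(DE3) severalfold, which no analogy could tell you, and which rests on just one enzyme. Background transcription remains an unproven explanation, so add an empty-vector culture. Then start with trc in DH5α, keep the helper, supply 1 µM hydroxocobalamin, and rank anoxic lysates by product formed per amount of cells.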